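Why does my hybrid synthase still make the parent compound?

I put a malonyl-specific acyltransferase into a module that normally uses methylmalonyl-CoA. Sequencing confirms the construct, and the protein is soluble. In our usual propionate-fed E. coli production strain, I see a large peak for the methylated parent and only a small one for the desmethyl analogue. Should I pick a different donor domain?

First give your strain matC and matB from Rhizobium trifolii, which import and activate malonate, and repeat the run with 20 mM neutralized sodium malonate alongside the propionate. Propionate-fed cells have so little malonyl-CoA relative to methylmalonyl-CoA that even a malonyl-specific domain can make mostly the parent. Raising the supply can shift the ratio over a hundredfold, though your domain may respond differently. Include controls lacking the genes, the malonate or both, and check that the desmethyl titre itself increases. Judge the donor from the supplemented cultures, and treat it as undetermined until then.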